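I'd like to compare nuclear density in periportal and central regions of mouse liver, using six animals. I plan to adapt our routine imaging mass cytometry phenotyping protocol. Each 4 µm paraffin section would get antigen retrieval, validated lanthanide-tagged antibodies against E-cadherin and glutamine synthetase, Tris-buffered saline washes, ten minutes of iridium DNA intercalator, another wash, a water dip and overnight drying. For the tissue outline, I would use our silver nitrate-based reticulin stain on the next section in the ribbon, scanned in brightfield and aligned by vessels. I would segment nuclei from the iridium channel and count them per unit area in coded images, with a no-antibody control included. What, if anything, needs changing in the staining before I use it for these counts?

My counts depend on iridium marking nuclei equally well in both zones, so I need to check whether anything else adds to that signal or removes it.

I'll start with the silver stain, which involves oxidation and deposits plenty of metal. On the ablated section, that could damage epitopes or DNA and load the detector. But it goes on the next section, which is only scanned in brightfield, so the tissue being counted never meets it. Adjacent sections won't contain identical nuclei, but I only need the outline, and vessels change little over 4 µm.

The antibodies bring metals as well as specificity. Lanthanides form oxides 16 mass units higher, so lutetium-175, if used, could put a little signal into iridium-191. That matters in principle because both markers are zonal. However, oxide formation on a tuned instrument is a few percent at most, iridium-193 lies beyond those oxides, and my no-antibody control would expose an antibody-dependent pattern. Membranous E-cadherin and cytoplasmic glutamine synthetase would also make poor imitations of nuclei.

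Antigen retrieval can alter DNA accessibility, but both zones get it together on one section, and the routine protocol already pairs it with iridium. Tris-buffered saline has no strong chelator to strip the tags, and the water dip removes salt that would otherwise crystallise. That dip is too brief to be likely to extract much bound intercalator, and fixed tissue won't lyse in it. Overnight drying is normal preparation for ablation.

Ten minutes of iridium is fairly short, but a small molecule should cross 4 µm of tissue well within that time, and I need nuclear outlines rather than saturated DNA measurements. Some cytoplasmic binding is possible, though nuclei several micrometres wide should stand out at roughly 1 µm resolution. Polyploid nuclei will be larger and appear in more sections, and some hepatocytes have two nuclei. My result is therefore nuclear profiles per area, which is what I set out to count, compared within each of six animals.

I find nothing in the staining that needs changing, so I'll run it as planned.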